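Replacing two lysines in one RNA-binding domain of the protein TRBP weakens its grip on RNA, yet the resulting complex is larger and runs more slowly through a gel. The vacant domains possibly associate with one another. The mutant therefore cannot be read as TRBP minus one domain.

Subtraction also fails for certain transcription factors that alternate between repression and activation. A substitution can jam one in its repressing state, so that targets fall lower than they would with no factor at all. The mechanisms differ, but in both cases what remains of a damaged component helps to determine the result.

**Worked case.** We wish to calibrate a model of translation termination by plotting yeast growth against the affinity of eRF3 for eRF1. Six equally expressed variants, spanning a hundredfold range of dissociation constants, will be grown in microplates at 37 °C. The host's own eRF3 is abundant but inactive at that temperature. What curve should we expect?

The inactive host protein is the damaged component here, and its surviving ability may be to bind eRF1. If so, a simple equilibrium gives the variant's share of bound partner as (M/Km)/(M/Km + R/Kr), where M and R are the free variant and resident concentrations, and Km and Kr their dissociation constants. At equal concentrations, a variant matching the resident's affinity gets half, while one binding ninefold more weakly gets a tenth.

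Growth may therefore fall off too early along the affinity axis, and the model would exaggerate how tightly eRF3 must bind. This is a possibility to test, since laboratories have obtained conflicting results. For proteins that oligomerise, the resident can even raise a mutant's apparent performance.

Build the calibration in a host whose chromosomal eRF3 is repressed by doxycycline, verifying depletion with a blot that separates the two products. Measure growth and read-through for all six variants, strong performers included. Keep the temperature at 37 °C when comparing hosts. If the curves diverge only at the weak end, re-express the temperature-sensitive protein, which should restore the early decline if competition is responsible. Fit the model to the curve obtained without resident protein.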